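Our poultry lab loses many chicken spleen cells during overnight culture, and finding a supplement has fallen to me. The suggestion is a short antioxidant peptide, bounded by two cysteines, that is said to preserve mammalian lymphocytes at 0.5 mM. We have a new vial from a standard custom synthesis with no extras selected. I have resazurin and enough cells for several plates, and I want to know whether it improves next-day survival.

The natural first move is to put 0.5 mM into the medium and compare plates tomorrow. But that assumes our vial contains the published compound. With no extras selected, it probably has a free amine and a free carboxyl at its ends. Peptides with terminal cysteines can be protective when capped and badly damaging when left that way, so my working prediction is fewer surviving cells.

I will confirm the ends on the supplier's paperwork and find out exactly what the original authors used. Unless ours reads Ac- and -NH2, I will request an acetylated, amidated batch.

Support for this warning is slim, and I cannot assume that bird cells behave identically. I will therefore compare both batches overnight at 10 to 600 μM in our usual culture conditions, reducing them first and matching reductant in controls. After subtracting blanks, I will reject any dose below about 90% of untreated.

Thiols can reduce resazurin directly, so I will use ATP and dye exclusion instead. I will recommend the supplement only if both improve.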